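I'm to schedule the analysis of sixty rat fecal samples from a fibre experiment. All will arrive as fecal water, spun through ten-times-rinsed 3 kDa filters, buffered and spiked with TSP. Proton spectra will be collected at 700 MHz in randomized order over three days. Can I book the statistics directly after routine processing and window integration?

Drift across days comes to mind first, but randomization keeps it from systematically favouring one diet.

I am, though, equating total signal with one component of a biological mixture, which fails if other material registers in the same place. In selenite-driven S-nitrosoglutathione breakdown, for example, secondary products can absorb at the monitored wavelength and be counted as starting compound. In Bligh–Dyer extracts or merely centrifuged fecal water, broad background at 1–5 ppm can similarly swell integrals beneath sharp lines. That would mean allowing time to tune a baseline subtraction.

However, the material responsible has to reach the NMR tube, and all sixty samples will have been ultrafiltered. They are already the preparation that such a subtraction tries to imitate. I'll process and integrate as usual, and book the statistics straight afterwards.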